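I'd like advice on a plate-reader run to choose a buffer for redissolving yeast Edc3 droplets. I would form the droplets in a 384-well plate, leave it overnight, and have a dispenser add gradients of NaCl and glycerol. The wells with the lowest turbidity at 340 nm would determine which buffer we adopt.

Dispensing salt and glycerol onto day-old droplets may find nothing, because Edc3 condensates resist both, with the reservation that some doses remain unexplored. Add a pH-matched arginine gradient, and dispense about an hour after condensation, when arginine dissolves them more readily than at 24 hours. Low turbidity doesn't prove recovery, so spin promising samples and check the supernatants by gel and activity assay, alongside never-condensed Edc3 with the same additives. If only arginine wells yield active protein, adopt the lowest concentration among them.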